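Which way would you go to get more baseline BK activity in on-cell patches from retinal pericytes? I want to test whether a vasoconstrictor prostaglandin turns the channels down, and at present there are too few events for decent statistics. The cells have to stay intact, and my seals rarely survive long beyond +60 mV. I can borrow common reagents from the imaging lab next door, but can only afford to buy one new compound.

I'd raise intracellular calcium with borrowed ionomycin and hold it there before adding the prostaglandin. This brings BK activation into a voltage range your seals tolerate and limits any further calcium rise.

1. Use a bath with about 140 mM potassium to zero the cell's potential, and hold the patch at +30 to +40 mV (pipette negative). Keep bath calcium low while sealing to limit contraction.
2. Add about 1 µM ionomycin with buffered bath calcium, starting near 1 µM free and increasing until NPo is roughly 0.1 to 0.3. You may need to approach the normal 1.8 mM. Go gradually, because contraction can cost you the seal.
3. Keeping ionomycin present, record two to three stable minutes each of baseline, prostaglandin and washout, longer if openings remain sparse, with separate vehicle controls for drift.
4. Borrow some fura-2 AM to check that calcium stays steady, since a prostaglandin-induced rise could hide inhibition. If it still rises, set the plateau higher. Chelating cell calcium would quieten the channels and might disable calcium-dependent steps in the pathway.

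This tests regulation at fixed, raised calcium, so it won't give the physiological size of the effect and could miss inhibition that works through local calcium signals. To look for that, or if ionomycin makes the cells contract too much, spend your purchase on the BK opener NS11021 and try 3 to 10 µM throughout. It is more selective than NS1619, though any opener could mask a gating change, so use the lowest effective concentration.

If ionomycin works, buy paxilline instead and confirm channel identity with 1 µM at the end. Slightly larger pipettes will also catch more channels at no cost.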